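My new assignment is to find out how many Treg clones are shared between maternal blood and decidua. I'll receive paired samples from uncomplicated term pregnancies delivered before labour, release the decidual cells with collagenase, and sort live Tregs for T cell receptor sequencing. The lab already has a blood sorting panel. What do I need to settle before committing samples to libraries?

A clone can only count as shared if its cells get through both sorts, so the gates come first. CD25-high CD127-low is fine for the blood. In digested term decidua, though, some Tregs are CD127-positive, and that gate would remove any above the boundary. Their receptors would go unread, and a post-sort purity check would give me no warning.

My starting gate for the tissue will therefore be live CD4+ T cells that are CD25-high and CD26-low, with CD127 recorded but unrestricted. I should expect about four-fifths to be FOXP3-positive and Helios-positive, so I mustn't call every sequence a Treg clone.

Because other groups' results are mixed, I need a local comparison. I'll label one aliquot for CD4, CD25, CD26 and CD127, fix it, and stain both transcription factors. With CD25-high set identically, I'll count double-positive cells inside the CD26-low and CD127-low gates. Dividing by all gated cells gives purity, and dividing by all double-positive CD4+ cells gives recovery.

The first placenta goes to that comparison, and libraries follow once I've picked the gate.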